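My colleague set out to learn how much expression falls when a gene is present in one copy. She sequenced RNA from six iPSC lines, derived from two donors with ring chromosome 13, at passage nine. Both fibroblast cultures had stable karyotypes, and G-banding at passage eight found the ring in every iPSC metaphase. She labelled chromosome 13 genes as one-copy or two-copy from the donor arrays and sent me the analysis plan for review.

The labels need to be measured again, in every line, on DNA from the harvest that supplied the RNA. Sister chromatid exchange can produce dicentric or interlocked rings, which then break, rearrange or vanish. A ring that has lost a large segment may still be scored as a ring in every metaphase, and stable fibroblasts give no assurance about their iPSCs. Some of her two-copy genes could therefore be at one copy, shrinking the very difference she wants to estimate.

I recommend these revisions.

1. Retrieve pellets from the passage nine harvest. If there are none, thaw early vials and collect DNA and RNA together. Even passage five needs testing, and one clone cannot vouch for its siblings.
2. Run a copy-number array with SNP probes on all six lines, and compare each with its donor.
3. Calibrate noise and compression on regions of known dosage. Convert each segment's log2 ratio L using C = 2 × 2^L. For a simple one-copy loss, the affected cell fraction is about f = 2 − C.
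4. Assign one-copy or two-copy labels only where C fits within noise. Model intermediate segments continuously or drop them, and flag gains separately.
5. Examine heterozygosity. Its loss along a two-copy chromosome 13 indicates isodisomy, which restores even the deleted ends. Check other chromosomes too, especially for trisomy 12 or 17.
6. Revisit the metaphase counts. Marker chromosomes suggest fragmentation, although their absence does not rule it out. Where results conflict, follow the matched array, since it samples the whole culture as the RNA does.

If matched DNA cannot be obtained, her labels remain provisional. She could look for runs of low expression with allelic imbalance at donor-heterozygous SNPs, expecting a ring allele fraction of (1 − f)/(2 − f). That fallback is unvalidated, and labels inferred from expression levels cannot then be used to test how dosage affects expression.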